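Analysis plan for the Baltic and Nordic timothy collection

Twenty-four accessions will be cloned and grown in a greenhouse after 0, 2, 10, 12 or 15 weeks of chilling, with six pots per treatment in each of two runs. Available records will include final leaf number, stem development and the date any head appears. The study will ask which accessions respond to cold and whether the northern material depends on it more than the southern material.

Classify accessions by heading in chilled and unchilled plants grown together under 16 h days, and report that photoperiod. Days of 12 h prevent flowering, and 20 h can obscure a cold requirement. Leaf number will not decide any classification, because in greenhouse timothy it usually remains nearly constant despite large effects of cold on heading. Tabulate heading dates, with non-heading plants shown separately and headless stems counted as not flowering. Assign cold-requiring where only chilled plants head, facultative where cold advances or increases heading, and unresponsive where both runs show equally rapid, complete heading without cold.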